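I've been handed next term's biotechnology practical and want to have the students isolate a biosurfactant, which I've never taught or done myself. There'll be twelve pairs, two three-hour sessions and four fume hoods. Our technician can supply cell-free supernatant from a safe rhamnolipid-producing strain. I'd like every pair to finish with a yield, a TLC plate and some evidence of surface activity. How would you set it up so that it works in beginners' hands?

I'd use a small ethyl acetate extraction in session one, then weigh and run TLC in session two. Have the technician trial the actual batch first, aiming for at least 1 g/L, grown in minimal medium on glucose or glycerol because peptides hinder separation and residual oil inflates yields.

Give each pair 20 mL in a 50 mL polypropylene tube. They acidify to pH 3 with 1 M HCl, correcting any overshoot with NaOH, since too much or too little acid can trap product in a layer between the liquids. The best pH may vary, so have the technician confirm which acid volume gives a clean boundary. Students then extract twice with 15 mL ethyl acetate, inverting gently and venting. Centrifuge to break emulsions. The clear upper layers are dried over sodium sulfate and decanted into weighed glass dishes, to evaporate in the hood between sessions. Expect roughly 20 mg at 1 g/L, so use analytical balances.

Put three pairs at each hood and stagger them. Those waiting can test surface activity by adding 10 µL of untreated supernatant to a thin oil film on water and measuring the cleared zone, with fresh medium and detergent as controls.

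In session two, they weigh, calculate crude g/L and redissolve at about 10 mg/mL. Run silica plates in chloroform, methanol and acetic acid (65:15:2) in the hood, beside commercial rhamnolipid. Have staff stain with orcinol and sulfuric acid, then heat. Expect two main spots, with monorhamnolipid above dirhamnolipid, or one if the strain makes only monorhamnolipid.

Keep spare extract so that a spill doesn't end anyone's practical.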